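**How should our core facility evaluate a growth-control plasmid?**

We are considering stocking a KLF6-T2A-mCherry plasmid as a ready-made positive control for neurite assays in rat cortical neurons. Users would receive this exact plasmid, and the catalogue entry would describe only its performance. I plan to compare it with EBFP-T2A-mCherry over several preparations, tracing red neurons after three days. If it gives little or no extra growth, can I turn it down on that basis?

Yes, provided the assay is working and your estimate is precise enough to exclude a useful effect.

This design does cause trouble when people use it to ask what KLF6 itself does. In transfected rat cortical neurons, it promotes less growth than untagged KLF6, for reasons nobody has established. On sparse evidence, most of the gain is expected to vanish. A claim about the gene would therefore call for untagged KLF6 with a separate reporter.

Your users, however, will receive the very plasmid you are testing, and your claim stops at its performance. Any weakness caused by its design is a real property of the product. Your comparison is the right one, so proceed as usual:

1. Decide beforehand how much extra growth would make the plasmid useful as a positive control.
2. Transfect it alongside your EBFP-T2A-mCherry control, with the same backbone and total DNA, following the protocol you would give users.
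3. Specify the neuron age. Postnatal day 7 is sensible, since even untagged KLF6 gives a clear gain at that age and not at day 3. Your three days in culture are fine.
4. Confirm that the cultures are healthy, transfection has worked and control neurons extend neurites normally.
5. Trace red neurons blind to condition, using the same inclusion rules in both groups.
6. Calculate the difference from control within each independent preparation, then estimate the mean difference and its confidence interval across preparations.

If the interval includes both useful and negligible effects, you need more data. You don't need an untagged group, because its performance would not change what this plasmid does for your users. Just record the result under the full construct name.

Stock the plasmid if it reliably meets your requirement, and turn it down if it clearly falls short.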